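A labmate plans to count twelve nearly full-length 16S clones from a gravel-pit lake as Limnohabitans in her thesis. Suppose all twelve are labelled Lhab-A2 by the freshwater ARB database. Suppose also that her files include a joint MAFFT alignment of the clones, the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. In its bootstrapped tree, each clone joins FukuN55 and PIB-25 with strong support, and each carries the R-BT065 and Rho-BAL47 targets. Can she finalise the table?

Yes, her count is sound. Trouble arises when the Lhab-A2 label is the only evidence for a genus. In one version of the freshwater ARB database, that tribe includes both LimD, inside Limnohabitans, and GKS16, related to Polaromonas. With nothing but a database match, even a flawless one, she would have to report Comamonadaceae with the tribe name.

Here each clone has a placement of its own. The sequences were aligned afresh together with the references, and the neighbouring genera were present, so the tree could have shown an affinity elsewhere. FukuN55 and PIB-25 are the markers for LimD, and her clones join them with strong support. The probe sites agree, because LimD carries both targets whereas GKS16 lacks both. Holding these clones at family level would throw away good evidence, and she has no need to run another tree.

She should cite the placement in her methods, divide the twelve clones plus any other accepted Limnohabitans clones by the library size as usual, and finalise the table.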